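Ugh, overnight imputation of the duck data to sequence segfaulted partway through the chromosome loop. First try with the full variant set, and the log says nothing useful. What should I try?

My first bet is memory, since this is your first run with the full variant set. Rerun just the failed chromosome under /usr/bin/time -v with nothing else running, then work down this list.

1. Compare peak memory with your limit, and check sacct or dmesg for last night's job. If it came close, use fewer threads and impute in roughly 5 Mb chunks with 1 Mb overlaps.
2. If plenty of RAM was free, suspect the stack, especially with Fortran or OpenMP programs. Put ulimit -s unlimited and export OMP_STACKSIZE=512M in the job script.
3. If it always dies at the same place, or a larger chromosome already finished, check the input first. Look for a truncated file, unsorted or duplicate positions and multiallelic sites, then retry with sorted, unique biallelic SNPs. If you're using FImpute, a stretch with unusually dense sequence variants and few array markers can also abort a chromosome. That may not apply in ducks, but you can check by counting both per megabase and rerunning without the most extreme block.
4. If it died on a microchromosome or scaffold, count the markers shared with the reference and skip any with almost none. Handle Z and W separately, remembering that females have only one Z.

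If a small, clean chunk still crashes, update the program or try that chunk in Beagle 5, which usually gives a more readable error.

Before tonight, make each chromosome a separate job with its own log so one crash can't stop the rest. Keep the finished chromosomes once their variant counts check out, and delete the partial output.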